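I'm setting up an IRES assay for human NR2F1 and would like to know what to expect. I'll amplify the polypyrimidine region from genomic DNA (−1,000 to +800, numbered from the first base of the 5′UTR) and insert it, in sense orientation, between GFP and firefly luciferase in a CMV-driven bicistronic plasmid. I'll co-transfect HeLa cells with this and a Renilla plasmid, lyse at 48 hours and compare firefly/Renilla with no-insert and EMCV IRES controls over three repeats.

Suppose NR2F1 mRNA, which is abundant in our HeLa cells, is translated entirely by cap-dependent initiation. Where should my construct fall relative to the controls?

A bicistronic assay reports internal initiation only if all the firefly comes from the full two-cistron transcript. Could your insert make its own RNA? It includes 1,000 bases upstream of the 5′UTR and the transcription start site, so it contains the proximal NR2F1 promoter, and the abundant endogenous mRNA indicates that HeLa cells can use it. It should therefore produce capped, firefly-only transcripts.

Expect your construct to fall well above the no-insert control, possibly rivalling or exceeding EMCV, despite having no IRES. Renilla normalisation won't correct this. Delete CMV and see whether firefly persists, and test the IRES itself by transfecting capped bicistronic RNA carrying only the 5′UTR.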